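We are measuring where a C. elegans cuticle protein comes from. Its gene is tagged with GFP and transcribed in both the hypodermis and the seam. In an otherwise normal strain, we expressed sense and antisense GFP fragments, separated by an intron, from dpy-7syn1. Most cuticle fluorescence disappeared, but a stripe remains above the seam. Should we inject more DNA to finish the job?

Keep the dose, because that stripe may be your answer. Although worm RNAi is systemic, a dpy-7syn1 hairpin can silence the hypodermis and spare the seam, so the remaining protein plausibly comes from seam cells. Native dpy-7 would blur this distinction through its weak activity in dividing seam cells.

Spread varies between labs and constructs, so cross your array to nonsecreted GFP reporters for both tissues. Image carriers at exposures fixed on non-carrier siblings. A dark hypodermis with unchanged scm::GFP supports this reading, whereas seam dimming warrants a sid-1 retest.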